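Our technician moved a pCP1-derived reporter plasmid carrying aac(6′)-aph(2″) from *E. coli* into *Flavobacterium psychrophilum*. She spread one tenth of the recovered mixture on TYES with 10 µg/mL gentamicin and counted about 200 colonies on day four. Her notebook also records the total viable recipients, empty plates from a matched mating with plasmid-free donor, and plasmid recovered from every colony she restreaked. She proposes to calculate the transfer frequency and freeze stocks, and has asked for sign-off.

She can go ahead. Colony counts become misleading in this species when tetracycline-TYES allows recipients without plasmid to grow up, sometimes in hundreds, around days 6–7. She selected with gentamicin, and her colonies arrived when true transconjugants are expected on that drug. Her empty control and plasmid preparations support the ordinary reading of the plate.

Since she plated one tenth of the mixture, she should multiply the count by ten and divide by the total viable recipients. She can report that figure as transconjugants per recipient and freeze the confirmed clones.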